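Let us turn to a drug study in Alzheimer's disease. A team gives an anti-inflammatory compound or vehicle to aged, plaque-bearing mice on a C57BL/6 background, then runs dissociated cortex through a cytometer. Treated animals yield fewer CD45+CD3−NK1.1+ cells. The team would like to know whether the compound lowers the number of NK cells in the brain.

NK1.1 is not always confined to lymphocytes in degenerating nervous tissue. In the spinal cord of symptomatic SOD1-G93A mice, it can mark both microglia and CD45-high F4/80+ myeloid cells. The microglia raise expression of Klrb1c, which encodes it, so the signal appears genuine and a clean isotype cannot identify the cells.

If that happens around plaques, a drug that merely calms microglia could shrink this gate while leaving every innate lymphoid population untouched. That remains a possibility to test, because the evidence comes from one ALS model and is inconsistent across laboratories.

The team should repeat the stain with lineage markers. They first identify microglia by intermediate CD45 with CX3CR1, then use CX3CR1 and F4/80 to pick out CD45-high myeloid cells. From the remainder, they count CD3− cells positive for NK1.1, NKp46 and CD49b. Next they compare NK1.1+ counts between treatments in every compartment, giving each its own background threshold, and assay Klrb1c in sorted microglia.

A fall in the nonmyeloid NK count supports their idea. A fall confined to microglia or macrophages indicates a myeloid effect.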